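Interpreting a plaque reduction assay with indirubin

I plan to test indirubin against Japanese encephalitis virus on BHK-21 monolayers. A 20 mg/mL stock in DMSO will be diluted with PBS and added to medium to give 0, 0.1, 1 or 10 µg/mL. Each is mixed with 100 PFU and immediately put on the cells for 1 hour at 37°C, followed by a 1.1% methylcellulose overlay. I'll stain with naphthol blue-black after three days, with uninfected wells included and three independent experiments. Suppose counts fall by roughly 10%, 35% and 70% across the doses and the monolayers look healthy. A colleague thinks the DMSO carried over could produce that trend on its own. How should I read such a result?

Your colleague's idea turns on the dilution. Going from 20 mg/mL to 10 µg/mL is 2,000-fold, leaving 0.05% DMSO, with 0.005% and 0.0005% at the lower doses. DMSO can disturb envelopes and cell membranes, but generally at percent levels. It would have to remove a third of your plaques at 0.005%, which is implausible. A 0.05% vehicle well would document this easily.

The PBS dilution matters more to the indirubin, which is poorly water-soluble and may precipitate or stick to plastic. That would mainly lower the dissolved dose and understate potency, so prepare dilutions freshly and look for crystals. The PBS itself is harmless in small volumes, while the methylcellulose and stain are common to all wells and cannot readily create a dose trend. Healthy monolayers also argue against cell loss as the explanation.

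I would read this as real, dose-dependent plaque inhibition by indirubin, with half-maximal reduction at roughly 3 µg/mL, or about 10 µM nominal. Because virus, compound and cells meet together, it does not distinguish virion inactivation from effects on entry or early replication. Separate virus pretreatment and post-adsorption addition would help locate the step.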